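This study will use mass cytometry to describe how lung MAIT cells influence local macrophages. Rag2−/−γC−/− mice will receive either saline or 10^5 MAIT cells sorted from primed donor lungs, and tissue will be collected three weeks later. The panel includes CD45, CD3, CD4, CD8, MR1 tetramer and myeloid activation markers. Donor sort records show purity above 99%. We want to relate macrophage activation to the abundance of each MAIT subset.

Sort purity will not be accepted as endpoint purity, because conventional T cells can reach about a tenth of the graft within a fortnight. Recipients and saline controls will therefore receive intraperitoneal anti-CD4 and anti-CD8, at 0.1 mg each, on days 2 and 5 only.

The analysis will retain CD4+, CD8+ and double-negative MAIT populations. Labelling the treated graft double-negative would wrongly equate carrying a target with being permanently lost. This short course clears conventional T cells, yet MAIT frequency and composition are largely preserved once the graft has expanded.

We will gate live CD45+ CD3+ events, measure the tetramer-negative fraction, and divide tetramer-positive events by coreceptor. Each subset's number will be its fraction of live cells multiplied by the lung's live cell count, since removing contaminants raises percentages by itself. These numbers will be plotted against macrophage activation.

Support for subset preservation is descriptive, so a pilot will compare treated grafts with untreated grafts and the input. Any missing CD4 or CD8 signal will prompt a check for masking by residual antibody.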